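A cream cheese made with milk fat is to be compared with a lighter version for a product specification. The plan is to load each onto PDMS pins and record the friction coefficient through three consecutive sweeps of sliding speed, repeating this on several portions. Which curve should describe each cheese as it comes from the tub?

Each loading yields one curve from intact cheese and two from cheese already rubbed. If rubbing lowers the peak by d2 and d3 in those sweeps, pooling underestimates it by (d2 + d3)/3. Such drops occur in model casein and palm fat spreads on PDMS, by amounts that depend on recipe. For cream cheese this is unconfirmed, so start by averaging each sweep number separately and checking for differences beyond replicate scatter. If a high first peak fails to return with fresh cheese on the same cleaned pins, condition them and retest. Specify the mean first sweep, and list later sweeps separately.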